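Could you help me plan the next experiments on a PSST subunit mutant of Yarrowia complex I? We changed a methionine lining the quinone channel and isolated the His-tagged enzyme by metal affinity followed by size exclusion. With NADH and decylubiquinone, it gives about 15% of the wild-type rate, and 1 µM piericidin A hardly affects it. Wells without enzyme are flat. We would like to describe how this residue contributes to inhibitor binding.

First, remeasure mutant and wild type with deamino-NADH, because your activity may belong to another protein. The alternative dehydrogenase NDH2 sometimes co-purifies, is unaffected by piericidin, and is invisible to enzyme-free blanks. It accepts NADH but essentially rejects the deamino analogue.

1. Warm 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS to 32 °C.
2. Add 0.5 µg/mL enzyme and 200 µM decylubiquinone, giving half the wells 1 µM piericidin.
3. Start with 200 µM deamino-NADH, run NADH alongside, and fit the linear fall in A340 minus A380.
4. Compare the mutant with inhibited wild type.

If the resistant rate appears only with NADH, suspect NDH2 and look for a band near 60 kDa by SDS-PAGE. If deamino-NADH rates sit at the inhibited wild-type level with or without piericidin, report background and leave it unscaled by enzyme content. Only an inhibited rate clearly above that level justifies a titration to confirm resistance. Avoid simply subtracting the piericidin-insensitive rate, since that would erase real resistance in a channel mutant.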